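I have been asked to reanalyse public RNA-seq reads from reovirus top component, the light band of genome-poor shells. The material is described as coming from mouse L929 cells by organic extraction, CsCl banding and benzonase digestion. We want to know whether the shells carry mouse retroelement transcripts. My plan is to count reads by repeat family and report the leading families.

Before counting, I need to search the deposit for uninfected cells taken through the same purification and sampled at the same gradient position. In this system, that capsid-free fraction yields host reads despite the benzonase. A family could therefore top my list without ever being inside a shell.

If replicated mocks exist, I will count genes and repeat families together and compare band with mock in edgeR. I will keep features above 1 count per million (CPM) in at least two samples, then require adjusted p < 0.01, at least eightfold enrichment, and mean log2 CPM above 0.5 across the band samples. Those cutoffs are borrowed from gene analysis, so they are a starting point for repeats. Families packaged indiscriminately may fail them. Total RNA from infected and uninfected cells, if deposited, will show whether a hit is simply induced.

My first job is to read the sample sheet. With mocks, I will report enriched families as candidates for RT-qPCR. Without them, I will report only detection in the fraction and request a new, paired preparation.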